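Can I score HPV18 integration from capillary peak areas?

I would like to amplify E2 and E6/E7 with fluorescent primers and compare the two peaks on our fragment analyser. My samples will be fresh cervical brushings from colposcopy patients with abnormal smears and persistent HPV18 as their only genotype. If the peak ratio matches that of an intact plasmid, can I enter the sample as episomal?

Best answer: No. A virus that breaks outside your E2 product leaves both peaks unchanged, whatever instrument reads them. That is the main reason this ratio overlooks about a quarter of integrations in qPCR.

Tile E1, E2, E4/E5, L2 and L1 with 1–2 kb amplicons, and divide each by E6/E7. With probe-based qPCR, misses fall below a tenth at nearly unchanged specificity, though about a quarter persist at high viral load. Peak areas might not do as well, so use qPCR, check that intact plasmid stays above 0.9, and call integration whenever any ratio falls under it.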